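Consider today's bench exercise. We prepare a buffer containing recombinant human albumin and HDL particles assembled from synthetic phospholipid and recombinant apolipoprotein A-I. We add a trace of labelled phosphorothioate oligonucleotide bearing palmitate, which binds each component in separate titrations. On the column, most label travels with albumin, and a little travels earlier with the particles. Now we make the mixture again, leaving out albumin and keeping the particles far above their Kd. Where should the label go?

You probably said that it goes to HDL, and you are right. Let us see what entitles us to that answer.

In whole plasma, the same guess can fail. The phosphorothioate backbone has protein partners of its own, including histidine-rich glycoprotein, which is about as large as albumin. A scarce protein that binds tightly enough can outweigh the lipoproteins, so removing albumin may leave the peak at 60–80 kDa. Which protein is responsible remains unsettled. There, you would rank all the carriers by binding-site concentration divided by Kd and test the leading candidate by depletion and add-back.

Now look at how we made our mixture. Every ingredient was synthetic or recombinant, and none came from plasma. Once albumin is left out, the particles are the only carrier available. Ordinary single-carrier binding applies, with a bound fraction of C/(Kd + C), where C is the concentration of particle binding sites. Since C greatly exceeds Kd, nearly all the probe is bound at equilibrium. Collect the HDL fractions, allowing for some dissociation on the column.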